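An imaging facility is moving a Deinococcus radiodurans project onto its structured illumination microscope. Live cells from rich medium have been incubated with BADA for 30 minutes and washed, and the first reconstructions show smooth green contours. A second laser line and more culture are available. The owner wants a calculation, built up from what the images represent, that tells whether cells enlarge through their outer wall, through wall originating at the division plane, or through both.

Green signal requires both wall and incorporated probe. A septum has two wall layers and active synthesis, so it might seem bound to be brightest. Yet this pulse leaves it essentially unlabeled, for unknown reasons. Finer resolution cannot recover absent dye, and ranking regions by brightness would miss septal growth.

The contrast does, however, record origin. If BADA stays put, green stretches trace the original outer wall, while unlabeled stretches exposed by separation trace the old septum. Their changes in length locate expansion.

1. Label exponential cells at 30 °C with about 30 µM BADA for 15 minutes. Add 15 µM Nile Red for 15 more minutes to reveal septa, then wash.
2. Image an aliquot immediately. Support for the pattern is narrow and faint septal labeling is possible, so confirm red-only septa in separate channels.
3. Incubate the remainder for one measured doubling, roughly 130 minutes, and image another aliquot. Repeated two-laser exposure can arrest growth. Check that labeled cultures double normally.
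4. At each time, select 40–50 newly separated, symmetric pairs without fresh ingrowth, drawn from independent cultures. Starting cells need fully green outer walls.
5. Fit ellipses to the membrane outlines. Since x = a cos t and y = b sin t for semi-axes a and b, an arc has length L = ∫√(a²sin²t + b²cos²t) dt between its parametric endpoints.
6. For one starting cell, let R₀ be its red-only septal length and P₀ its perimeter. Its green length is G₀ = P₀ − R₀.
7. That cell becomes two, so measure the later perimeter P₁ around a daughter pair, excluding the newly built septum. Sum the red-only arcs to obtain R₁, giving G₁ = P₁ − R₁.
8. Compare each length between times with a Mann–Whitney test.

An increase in G alone means peripheral growth, and an increase in R alone means septum-derived growth. Increases in both, which are expected in this species, mean that both regions expand.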